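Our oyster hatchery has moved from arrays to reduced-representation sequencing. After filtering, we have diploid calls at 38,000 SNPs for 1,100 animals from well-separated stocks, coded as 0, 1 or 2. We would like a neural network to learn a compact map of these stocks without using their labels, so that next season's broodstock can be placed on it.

Sequenced or arrayed, a genotype counts inherited alleles, so relatives differ mostly by unannounced single steps. Contrastive training, which pulls together two altered copies of one oyster, should therefore use such steps. Masking leaves visible calls exact, plausibly allowing matching by fingerprint. Alone, it can roughly quadruple held-out classification error, and masking harder won't help.

For each copy, draw q uniformly from 0 to 0.99. With probability q, turn each homozygote into 1 and each heterozygote into 0 or 2 equiprobably. Add masking only afterward. Evidence is narrow, so compare both alterations on withheld oysters.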